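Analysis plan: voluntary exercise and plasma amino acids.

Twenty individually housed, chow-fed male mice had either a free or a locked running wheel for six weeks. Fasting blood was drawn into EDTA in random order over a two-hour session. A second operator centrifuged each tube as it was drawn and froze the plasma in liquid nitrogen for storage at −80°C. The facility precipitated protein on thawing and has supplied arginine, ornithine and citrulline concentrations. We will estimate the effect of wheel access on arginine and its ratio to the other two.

A session of this length is a concern when whole blood accumulates on ice for a single spin. In that case mouse plasma arginine can drop below 20 µM while ornithine climbs past 150 µM, probably through arginase activity, however clean the draw. Here each tube was separated as it was collected, and its plasma was quick-frozen and later deproteinized on thawing. No blood waited out the session, so the concentrations will be analyzed as supplied.

The primary outcome is plasma arginine, with the mouse as the experimental unit. We will plot individual values, compare groups with Welch's t test, and report the mean difference with its 95% confidence interval. Secondary outcomes are ornithine and global arginine bioavailability, calculated for each animal as arginine/(ornithine + citrulline). The ratio will be compared on the log scale and reported as a fold difference.

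Exclusions will follow the facility's ordinary quality criteria. No handling adjustment or repeat collection is needed, and the methods section will state how the plasma was prepared.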